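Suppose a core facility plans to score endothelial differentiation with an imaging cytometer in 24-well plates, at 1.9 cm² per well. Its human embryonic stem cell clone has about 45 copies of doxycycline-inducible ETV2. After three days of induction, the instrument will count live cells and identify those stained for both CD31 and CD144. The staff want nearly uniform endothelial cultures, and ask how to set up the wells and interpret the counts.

Induce nearly confluent cells in plain, insulin-free DMEM/F12, and record both purity and endothelial cell number.

To see why, let E be the live double-positive count and U the count of other live cells. Purity is P = E/(E + U), so U/E = (1 − P)/P. Plain medium gives P above 0.95, or at most about one unwanted cell per twenty endothelial cells. Richer media such as mTeSR and LaSR give lower P, and so does adding insulin, which makes simply putting doxycycline into growth medium a poorer choice.

However, P rises whether E grows or U shrinks. Plain medium might improve conversion or might starve unconverted cells, so P cannot stand in for E.

Seeding at 200,000/cm² requires 200,000 × 1.9 = 380,000 cells per well, on Matrigel in mTeSR with 10 µM Y-27632. After 24 hours, rinse and give plain DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours, omitting serum and growth factors.

Since total numbers fall, expand unstained sister wells afterwards on collagen IV, at about 30,000/cm², for two days in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.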